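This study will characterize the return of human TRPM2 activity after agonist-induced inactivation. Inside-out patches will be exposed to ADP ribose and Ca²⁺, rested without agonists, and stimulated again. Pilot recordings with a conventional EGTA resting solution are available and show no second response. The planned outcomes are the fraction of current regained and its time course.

The primary analysis will use rests in 10 mM CDTA at pH 7.1, lacking both Mg²⁺, which competes for the chelator, and ADP ribose, which stabilizes inactivation. The pilot recordings cannot establish irreversibility, because EGTA leaves around 1 nM Ca²⁺, apparently enough to keep the high-affinity inactivated state occupied. Low picomolar concentrations should permit some recovery.

Each patch will contribute a few 1–2 s probes spanning ten seconds to several minutes of rest. Probes will be sparse because they inactivate recovered channels. Peaks will be divided by the initial peak and fitted to A[1 − exp(−t/τ)], where t is cumulative rest time without the probes. We will report both τ and A, and will not fix A at one.

The confirmatory comparison will be EGTA followed by CDTA, for equal times within a patch. Current returning only after CDTA will count as support for Ca²⁺ trapping. Zebrafish TRPM2 will serve as the positive control.

Existing human evidence is qualitative. We will label free Ca²⁺ as calculated from 25 °C constants, acknowledge that CDTA could remove structural metals, and make no inference about intact cells.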